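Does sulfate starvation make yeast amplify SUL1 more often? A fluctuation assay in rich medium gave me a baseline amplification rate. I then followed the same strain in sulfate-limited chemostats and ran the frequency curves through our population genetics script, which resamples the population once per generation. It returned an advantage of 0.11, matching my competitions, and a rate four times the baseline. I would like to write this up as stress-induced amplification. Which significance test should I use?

Hold off on the test, because your analysis could produce the whole difference. Your script is a Wright–Fisher model. Applied to chemostat sweeps with a selection coefficient near 0.1, it tends to return rates three to five times too high. Timing errors get absorbed into the rate, so your competitions confirm only the advantage.

Re-estimate the rate with a simulator that follows sulfate concentration, nutrient-dependent growth and random divisions, washouts and mutations from inoculation onward. Include competing beneficial mutants. Train a neural posterior estimator on at least 10,000 runs and apply it to each culture. Also feed your old script simulated curves with known rates, to see how far it overshoots.

For a provisional look today, divide your estimate by four, its lower limit by five and its upper limit by three. That puts you at about the baseline. This correction is approximate and has little support across culture conditions.

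If an excess survives refitting, seek an independent measurement before claiming induction, because the new rate still depends on a model.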